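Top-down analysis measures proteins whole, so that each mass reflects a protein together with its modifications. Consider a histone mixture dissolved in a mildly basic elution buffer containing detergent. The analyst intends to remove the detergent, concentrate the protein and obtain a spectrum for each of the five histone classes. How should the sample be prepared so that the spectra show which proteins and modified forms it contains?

The choice of precipitant can decide which histones are seen. Acetone precipitation of calf thymus histones from 0.1% detergent and 50 mM ammonium bicarbonate at pH 9 leaves H1 undetectable and favors H4. It also adds satellite peaks spaced +98 Da from the expected signal, whether the incubation lasts 4 hours on ice or 2 minutes at room temperature. These effects have had little testing and have not been quantified. It remains open whether they extend to real gel eluates, cell-derived histones, or neutral, acidified or salt-supplemented precipitations.

The default should therefore be trichloroacetic acid (TCA), which retains H1 and performs similarly with SDS and dodecyl maltoside. Chloroform/methanol/water precipitation and spin gel filtration each lose much of some histones.

To 100 µL of sample, add 33 µL of 100% (w/v) TCA drop by drop, for a final concentration near 25%. After 30 minutes on ice, centrifuge at 10,000 g for 10 minutes at 4°C and draw off the liquid. Wash the pellet with 500 µL of ice-cold acetone and centrifuge at 16,000 g for 5 minutes at 4°C. Repeat the wash and spin, then dry the pellet in air. A successful preparation redissolves and shows whatever H1 was originally present, with no +98 Da satellites. Because TCA recovers H1 preferentially, the proportions in the pellet are not those of the original mixture.

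Acetone remains appropriate for proteins it is already known to return unchanged. For a new histone preparation, test it by treating half of an H1-containing sample with each precipitant. Compare the input, both pellets and both supernatants by electrophoresis, and take intact spectra of both pellets. Missing H1 or satellites in both halves call for a review of common reagents and handling, the acetone wash included. Two clean results permit acetone. When acetone alone gives trouble, or no test has been made, use TCA.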